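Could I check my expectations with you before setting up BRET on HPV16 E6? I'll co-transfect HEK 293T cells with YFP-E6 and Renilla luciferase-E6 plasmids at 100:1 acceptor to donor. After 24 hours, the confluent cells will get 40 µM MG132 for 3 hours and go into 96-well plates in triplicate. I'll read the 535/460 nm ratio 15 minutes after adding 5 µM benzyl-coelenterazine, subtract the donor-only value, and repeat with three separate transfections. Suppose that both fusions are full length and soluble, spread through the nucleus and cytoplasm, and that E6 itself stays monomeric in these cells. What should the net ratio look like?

My first expectation is a net ratio near zero. Transfer needs the luciferase and YFP within roughly 10 nm, and monomeric E6 gives them nothing to hold them together. The raw ratio will be positive because luciferase emission extends into the 535 nm channel, but your donor-only subtraction removes that.

What gives me pause is the 100:1 acceptor excess, with MG132 raising protein levels further. Could chance encounters produce a signal? Transfer is half-maximal at about 5 nm, and freely dissolved acceptors need to approach millimolar concentrations to be that close routinely. Even at a generous 10 µM YFP-E6, the average spacing is roughly 55 nm, which gives transfer of well under 1%. The plasmid ratio mostly keeps the donor scarce, and three hours of MG132 will not bridge a concentration gap that large. Crowding on membranes or in aggregates could do it, but your fusions are soluble and dispersed.

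Could the tags stick together? YFP self-associates weakly, but that pairs acceptors with each other, and it has no appreciable affinity for Renilla luciferase. Neither route should create anything resembling a dimer signal here.

So the first expectation holds. Cells with both fusions should read almost the same as donor-only cells, and across your three transfections the net ratio should sit at about zero, with at most a tiny positive offset and perhaps some slightly negative wells from noise.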